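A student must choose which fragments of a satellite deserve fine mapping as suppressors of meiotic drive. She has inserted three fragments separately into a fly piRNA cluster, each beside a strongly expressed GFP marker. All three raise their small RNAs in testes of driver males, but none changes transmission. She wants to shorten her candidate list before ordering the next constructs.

**Which fragments can she discard?** She can discard none yet. A strong marker promoter within the cluster may leave RNAs abundant but inactive.

**What should decide her shortlist?** She should delete GFP with Cre or editing, verify by PCR that each fragment remains, and rescore drive beside marked and parental lines. Evidence for interference is limited, so this comparison is her check.

**What would support a candidate independently?** Boosting its RNAs from the native satellite should also weaken drive. Kipferl loss qualifies only once replicated sequencing shows those small RNAs rising in testes of her assayed genotype.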